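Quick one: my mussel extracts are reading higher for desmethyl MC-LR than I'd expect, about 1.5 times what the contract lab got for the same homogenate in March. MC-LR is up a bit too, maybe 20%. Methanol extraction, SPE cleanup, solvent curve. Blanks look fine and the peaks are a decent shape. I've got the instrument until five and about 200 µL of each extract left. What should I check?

My best bet is matrix enhancement against your solvent curve, which can differ between congeners. A standard mismatch could account for the extra desmethyl bias. Today, I'd work in this order:

1. Run standard additions on one or two extracts. Take four 25 µL portions, add both toxins at zero, one, two and three times the estimated amount, and bring them to equal volume and solvent strength. A slope steeper than the solvent curve confirms enhancement, and the intercept gives a corrected result.
2. Inject fivefold and tenfold dilutions if sensitivity allows. Dilution-corrected results that fall toward the March values also point to matrix, so dilute or use matrix-matched calibration from now on.
3. Check a fresh standard, ideally certified, against your curve. A degraded or overstated calibrant makes samples read high, and needs replacing.
4. Compare retention times and ion ratios with the standard. [D-Asp3]MC-LR and [Dha7]MC-LR can coelute as one good peak yet respond differently, so try a shallower gradient if the ratios are off. If you're measuring [D-Asp3] at only a few percent of MC-LR, also acquire 539.3 and 375.2 from precursor 981.5. Isomers lacking an Adda methyl can inflate 135.1 and 213.1 while passing these checks, so suspect them if both added ions give a lower concentration.

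While those run, ask the contract lab which desmethyl standard and transitions they used and whether they corrected for recovery. Quantifying against MC-LR could explain much of the gap, and 20% on MC-LR itself is ordinary between labs.

Keep 50 µL of each extract frozen. If everything passes, swap standards and an extract with them, since their number may be the low one.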